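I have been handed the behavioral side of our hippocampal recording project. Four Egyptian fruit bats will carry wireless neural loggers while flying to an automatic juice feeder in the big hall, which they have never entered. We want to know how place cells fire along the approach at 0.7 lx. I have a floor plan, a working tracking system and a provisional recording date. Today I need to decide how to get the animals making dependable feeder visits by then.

What matters most is that they learn the hall with the lights up. Using 0.7 lx throughout would look tidy, but I could spend a hundred trials per bat and have few or none ready. This species can reach a familiar goal in light too poor for learning it easily. Presumably they map the space by eye, since vision outranges their sonar, and use memory afterward.

First, I will secure the feeder in its recording position, mark that exactly, and light the hall to about 28 lx. The bats can roam until they find the juice. Inaccessible juice elsewhere will control for smell.

Second, still in the light, I will launch them from changing locations and allow three minutes of rest after landings. Each must reach 80% success on two consecutive days.

Third, I will turn the hall down to 0.7 lx with everything where it was, and train until each earns that score again. Only then does its recording start, so the date must stay flexible. I expect roughly four landings in five, with extra circling. I will therefore credit landings after several approaches and keep a separate column for direct ones.

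If a bat stalls, I can give it more lit practice or dim by degrees, though neither remedy has been tested. Moving on immediately after criterion may also mean slower transfer than after long practice. The evidence comes from very few animals, so I will plot each bat's progress daily.

Finally, good landings may owe more to memory than to sensing. To check, I can move the feeder about 15 cm on at most one mid-session trial a day and see whether flights or clicks aim at the old spot. I must not describe any of this as learning without vision, and even 0.7 lx may leave them some sight.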